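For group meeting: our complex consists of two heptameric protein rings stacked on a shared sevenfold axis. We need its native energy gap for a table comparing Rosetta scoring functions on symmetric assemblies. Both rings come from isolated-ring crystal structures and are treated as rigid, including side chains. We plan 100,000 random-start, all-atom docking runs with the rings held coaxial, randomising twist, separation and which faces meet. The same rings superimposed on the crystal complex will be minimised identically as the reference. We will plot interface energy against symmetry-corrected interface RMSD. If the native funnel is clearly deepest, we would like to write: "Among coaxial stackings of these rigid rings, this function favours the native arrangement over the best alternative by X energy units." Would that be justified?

The claim depends on finding the best alternative stacking, so the first concern is coverage. Coaxial rigid rings have only twist and separation as continuous freedoms, with at most four face pairings. Sevenfold symmetry reduces the unique twist to about 51°. Even with four pairings, each receives about 25,000 starts. Over a generous 20 Å of separation, that is roughly six starts per cell of 0.5° by 0.5 Å, a step that moves a rim atom at 50 Å radius by less than half an ångström. With minimisation on top, a missed deep well is improbable.

The coaxial constraint also excludes tilted and offset poses, some of which might score well. That would undermine a claim about docking in general, but the sentence explicitly confines itself to coaxial stackings.

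Rigidity does more than speed up the search, since it preserves whatever conformation the source structures had. Side chains taken from the complex would be moulded to the native partner and inflate the gap. These come from isolated rings, so they carry no such imprint. They might instead clash at the native interface and shrink the gap, but that is a real property of "these rigid rings", and the sentence is to be used only if the native funnel is clearly deepest anyway.

The reference could gain an unfair advantage through different coordinates or refinement, but it uses the same rings and the same minimisation. Internal ring energies are constant across poses, so interface energy gives a consistent ranking. Symmetry-equivalent copies of the native could masquerade as competitors and erase the gap, which the corrected RMSD prevents.

Finally, energy units are specific to each scoring function, but the sentence attributes X to one function and makes no claim about binding free energy.

None of these concerns survives the design and wording. If the native funnel is clearly deepest, the statement is justified, and the calculation should go ahead as planned.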